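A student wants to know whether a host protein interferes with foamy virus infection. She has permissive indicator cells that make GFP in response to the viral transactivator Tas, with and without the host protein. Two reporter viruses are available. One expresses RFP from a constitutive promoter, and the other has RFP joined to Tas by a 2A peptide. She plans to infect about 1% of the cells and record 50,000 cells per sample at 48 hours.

**Question 1. Which virus reveals how often infection leads to Tas activity?**

She needs the constitutive marker, which can label silent and defective genomes as well as active ones. Tas starts from a weak internal promoter, so she should expect roughly a tenth of red cells to turn green, although half might seem natural for permissive cells. The linked marker shows only cells already making Tas. Its overlap is high, but it may undercount infected cells about tenfold.

**Question 2. How many cells should she record?**

Evidence for the one-tenth figure is limited, so she should first run a low-multiplicity pilot to measure the red fraction f and the green share of red cells p. For k double-positive events, she needs N = k/(f × p) cells. The relative standard error of p is about sqrt((1 − p)/k).

With f = 0.01 and p = 0.1, her plan yields 50 events and about 13% error. Recording 400,000 cells gives about 5%. Each condition needs its own calculation, since p = 0.01 would require four million cells.

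**Question 3. How should she recognize and check inhibition?**

She should report both red titer and green share. With a constitutive marker, inhibition of the internal promoter appears mainly as a lower share, with a smaller fall in titer. With a linked marker, inhibited cells vanish from the red gate, so the titer falls while overlap stays high.

To verify the indicator, she should express linked RFP and Tas constitutively from an unrelated vector. Most red cells should become green, though Tas may exceed infection levels. To assess integration, she should count drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control. To exclude spread, she should confirm that adding that inhibitor at 24 hours leaves the 48-hour result unchanged. Calling red-only cells latent would also require showing reactivation.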